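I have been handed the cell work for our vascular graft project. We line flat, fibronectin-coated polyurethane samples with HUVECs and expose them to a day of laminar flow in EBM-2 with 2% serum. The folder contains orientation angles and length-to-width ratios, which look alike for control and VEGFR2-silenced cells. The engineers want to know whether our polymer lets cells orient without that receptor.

These angles and ratios come from cells responding to a surface, a force and a liquid all at once. Before crediting the polymer, I must consider the liquid. Even on ordinary fibronectin-coated surfaces, HUVECs orient and lengthen despite VEGFR2 silencing in EBM-2 with 2% serum, although flow still phosphorylates the receptor in controls. In M199 they need it, supplemented or not.

So I need both basal media on both the polymer and our standard slides. I will hold donor, 2% serum and 15 dyn/cm² constant, change the liquid four hours ahead, and perfuse for 24 hours. Each combination gets control, VEGFR2 and Tie-2 siRNA, the last because it should impair both responses in either medium.

For each channel, I will fit ellipses to over 500 VE-cadherin outlines from five or more fields, recording elongation and separate parallel and perpendicular fractions. Then I will test whether the silencing effect changes with medium on each surface.

The medium effect rests on thin evidence and may not transfer to polyurethane. Still, our present files cannot show that the polymer bypasses anything.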